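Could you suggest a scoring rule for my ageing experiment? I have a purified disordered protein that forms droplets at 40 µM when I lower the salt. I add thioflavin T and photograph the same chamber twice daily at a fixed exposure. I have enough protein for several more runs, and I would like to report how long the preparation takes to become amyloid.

Use the half-time of a bulk thioflavin T curve. Follow a sealed sample at constant temperature from mixing until fluorescence levels off, subtract a protein-free dye blank, and report when half the increase above the fresh-droplet signal is reached. Repeat with independent preparations. Call it conversion when the rise is sustained and electron microscopy shows unbranched fibrils that were absent initially.

Leave droplet brightening out of your rule altogether. Your photographs may show the same glowing spheres throughout fibril formation, so demanding brighter ones could make you miss the event.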